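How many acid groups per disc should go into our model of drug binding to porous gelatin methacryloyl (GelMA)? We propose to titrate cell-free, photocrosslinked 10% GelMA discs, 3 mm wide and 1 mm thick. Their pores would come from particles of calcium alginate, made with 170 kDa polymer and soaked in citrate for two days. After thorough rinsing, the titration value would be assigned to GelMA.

Titration counts every acid group present, so measured acid = GelMA acid + leftover alginate acid. You need the last term to vanish. Although free gels dissolve within 20 minutes, 170 kDa alginate outlasts two days of citrate in such discs. Heat-shortened 16 kDa alginate clears in 48 hours by fluorescence.

Laboratories disagree, so cast fluorescein-labeled discs, confirm that they outshine alginate-free blanks, leach both and reimage their centers identically. Keep your alginate if it fades to the blank. If only shortened alginate does, titrate discs made with that.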